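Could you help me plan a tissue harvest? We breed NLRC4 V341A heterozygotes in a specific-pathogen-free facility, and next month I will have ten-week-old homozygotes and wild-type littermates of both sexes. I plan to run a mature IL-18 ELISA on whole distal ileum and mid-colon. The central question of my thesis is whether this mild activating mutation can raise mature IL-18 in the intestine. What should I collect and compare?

Baseline IL-18 in wild-type intestine depends on the microbiota, so even perfect littermate controls carry a microbial background. Homozygotes of your line can show no clear whole-gut increase when colonized, yet show an excess when germ-free, where wild-type IL-18 almost disappears.

Next month, take serum and colonic epithelium as well as your two segments. Colonized V341A mutants have more serum IL-18 and more epithelial precursor, though you should verify this with your facility's microbiota. Run the ELISA, and blot tissue and epithelium for both forms. If whole gut already shows a clear mature excess, you can stop.

If only serum or precursor differs, your thesis question justifies the months that rederivation takes. Have a gnotobiotic facility transfer heterozygous embryos into germ-free foster mothers and intercross the offspring in positive-pressure isolators. Compare homozygous and wild-type littermates, matched for age and sex, alongside colonized groups. Normalize mature IL-18 to tissue weight and check cleavage with one mouse per lane.

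Report the two housings separately, and claim an excess only where you detect it.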